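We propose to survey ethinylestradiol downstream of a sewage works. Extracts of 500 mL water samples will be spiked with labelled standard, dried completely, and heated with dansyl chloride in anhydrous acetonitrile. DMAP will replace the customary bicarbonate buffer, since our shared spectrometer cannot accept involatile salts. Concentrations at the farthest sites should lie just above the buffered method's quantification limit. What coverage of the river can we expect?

Reviewer's comment: Hydrolysis of the reagent by leftover river water is the obvious concern, but dried extracts and anhydrous solvent answer it. I am more interested in an ingredient that has been exchanged for the instrument's sake, while the chemistry is assumed to carry on unchanged. A promoter that excels in one reaction can be mediocre in another, and any shortfall in product costs a trace method its lowest samples first.

With estradiol, DMAP gives about 70% of the dansyl derivative that carbonate buffer does, and only about 40% with pyridine-3-sulfonyl chloride. Weaker deprotonation of the phenol is a plausible but unproven reason. The evidence is limited and does not cover ethinylestradiol, though its similar phenol makes me suspect a loss. A 70% yield would raise the limit about 1.4-fold, so the distant sites could drop out and the plume look shorter than it is. Ratios to the labelled standard would give no warning.

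Please make quinuclidine in acetonitrile the first choice, since it equals the buffer for estradiol with both sulfonyl chlorides. DMAP does serve with an activated aryl fluoride, which is why each pairing needs its own test. Add enough free base to take up the HCl, and begin at 60 °C for 15 minutes. Derivatize equal ethinylestradiol spikes with quinuclidine, DMAP and buffer, desalt all alike, and compare absolute areas. If quinuclidine carries over to this analyte, it should approach 100% of the buffer's signal. Promise coverage only after measuring the limit in river extract.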